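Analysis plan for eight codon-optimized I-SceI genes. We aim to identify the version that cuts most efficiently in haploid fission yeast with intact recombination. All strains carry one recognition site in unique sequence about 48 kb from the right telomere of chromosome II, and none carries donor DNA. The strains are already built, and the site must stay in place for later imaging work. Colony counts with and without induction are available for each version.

The primary outcome will be loss of a marker inserted distal to the site. Colony counts will not determine rank, because cut cells can shed this dispensable tip, degrade roughly 20 kb inward to a repeat, and acquire a new end by recombination. Survival can remain almost complete despite efficient cutting.

We will first confirm that no essential gene lies distal to the site and locate shared repeats between it and the first essential gene inward. We will induce without selecting for the marker, recover colonies on noninducing medium, and replica-plate. Each score will be the induced fraction of colonies lacking the marker minus the uninduced fraction. PCR will distinguish loss from silencing. If scores saturate, we will shorten induction, since an efficient enzyme can cut most sites within an hour.

This ranking method is not yet validated, so we will compare it with early quantitative PCR across the site, normalized to an uncut locus, including an inactive enzyme. We will also map several survivors by PCR over tens of kilobases inward and sequence their junctions.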